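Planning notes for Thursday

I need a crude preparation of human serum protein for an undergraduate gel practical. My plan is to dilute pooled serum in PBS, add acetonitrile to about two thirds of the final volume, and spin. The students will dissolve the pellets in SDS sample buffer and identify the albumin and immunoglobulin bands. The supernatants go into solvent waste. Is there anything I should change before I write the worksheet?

The pairing of PBS and acetonitrile makes me pause, so let me recall when it causes trouble. In human serum diluted twentyfold, water with 60–65% acetonitrile brings down most abundant protein and leaves small, scarce markers largely in solution. PBS makes those markers drop out at lower solvent percentages, and the separation is lost. If I wanted a trace protein from the liquid, I would start with water and measure its recovery.

But I am throwing the liquid away. All I need is albumin and immunoglobulin in the pellet, and they precipitate perfectly well from PBS. Any trace markers that join them will be far too scarce to alter the heavy bands the students are looking for. There is no soluble target to protect, and a comparison of diluents would settle nothing for this class.

Each tube will get 20 µL of serum, 120 µL of PBS and 260 µL of acetonitrile. We will leave the tubes for an hour, spin them and keep the pellets. PBS stays on the worksheet.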